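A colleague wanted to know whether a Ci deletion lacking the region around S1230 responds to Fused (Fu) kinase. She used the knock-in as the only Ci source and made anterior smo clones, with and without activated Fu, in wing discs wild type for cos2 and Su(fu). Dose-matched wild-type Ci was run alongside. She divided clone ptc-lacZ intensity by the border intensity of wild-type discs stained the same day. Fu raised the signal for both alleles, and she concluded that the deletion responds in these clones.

Rejecting this rise because the deletion has lost a Fu site would throw away a sound result. Lost sites predict a flat or reversed response when Cos2 is absent, even for variants that otherwise respond strongly. Her clones contain Cos2, which probably helps Fu activate Ci through the remaining sites, so that concern does not apply. The usual calculation is right: subtract normalized activity without Fu from activity with Fu, and compare the difference with wild type. Her conclusion stands as written, and she can report it.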